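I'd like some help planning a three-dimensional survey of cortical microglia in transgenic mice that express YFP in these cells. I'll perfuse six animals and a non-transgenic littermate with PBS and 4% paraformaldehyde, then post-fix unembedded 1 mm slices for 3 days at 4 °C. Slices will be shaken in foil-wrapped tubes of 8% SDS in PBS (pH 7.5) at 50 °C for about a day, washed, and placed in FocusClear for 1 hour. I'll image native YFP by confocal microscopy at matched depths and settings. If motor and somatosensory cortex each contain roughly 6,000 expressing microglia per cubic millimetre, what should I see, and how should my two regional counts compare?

Let's start with what perfect preservation would give us. At 6,000 cells per cubic millimetre, a stack measuring 500 by 500 by 100 µm holds about 150 ramified microglia, spaced roughly 55 µm apart in either region.

To count them, we need YFP to stay both in place and folded. Three days of fixation helps retain it, even without a hydrogel, but crosslinking does not guarantee an intact fluorescent barrel. That barrel tolerates SDS reasonably well at pH 7.5 and moderate temperatures. At 50 °C, however, detergent-driven unfolding becomes much faster, and we are allowing a whole day in 8% SDS, which also encourages extraction. Foil only prevents photobleaching, and we cannot rely on washing or FocusClear to restore denatured protein.

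Would partial loss matter? A very bright soma might remain countable after severalfold dimming, but microglia have small bodies and fine processes containing little YFP. The exact loss needs measuring, but we should expect it to be substantial. Matched settings will not recover missing cells, and the littermate only tells us the background.

So we will most likely see transparent slices with weak or absent YFP, few discernible processes, and counts well below 6,000 in both regions. The counts may be similarly low, but that would not establish equal true densities. We should instead clear at 37 °C for roughly three to five days, refreshing the solution daily. Before committing all six animals, let's compare adjacent slices at both temperatures, imaging the same superficial cells before and after clearing and correcting for volume changes. With YFP preserved, we should recover a regional ratio near one.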